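Dear student,

Someone recording proton currents would assume that demanding a large, textbook signal excludes only bad recordings. Yet some fragile immune cells from tumours have currents so small that leak distorts them, and that demand would probably exclude many sound ones.

Similarly, a microscopist may count synapses as silenced only if a fluorescent marker shows. But the silencing enzyme works at levels where the marker is invisible, so silent synapses get counted as controls. Both rules overlook real cases that announce themselves faintly.

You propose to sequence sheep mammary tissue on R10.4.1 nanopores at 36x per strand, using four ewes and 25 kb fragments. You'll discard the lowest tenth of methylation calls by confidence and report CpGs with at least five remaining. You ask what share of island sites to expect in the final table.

Your faint cases would be CpGs whose signal is unclear in read after read. Unlike the synapses, they would disappear rather than be misfiled, so you need a tally of absences more than a new control. If they are mostly unmethylated, as they seem to be in humans, your islands will look too methylated.

With human DNA, such filtering can cost about 10% of island sites where random loss predicts under 1%. I only suspect the same of sheep, so provisionally expect 90%, less ordinary coverage gaps. Sequence one ewe first, set one genome-wide threshold, and count the sites that fall below five only after filtering, separately for islands, promoters and GC-content bins.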